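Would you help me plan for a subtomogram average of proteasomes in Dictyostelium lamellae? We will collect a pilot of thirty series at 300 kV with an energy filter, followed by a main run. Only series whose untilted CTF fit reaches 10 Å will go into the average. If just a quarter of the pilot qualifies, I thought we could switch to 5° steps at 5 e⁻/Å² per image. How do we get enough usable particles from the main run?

Measure local thickness in the pilot tomograms first, and use it to choose where you collect. Your particle count depends on passing a fit resolution cutoff, and in untilted images of these lamellae, thinner areas fit further. Increasing dose between about 1 and 9 e⁻/Å² lifts the confidence score while barely moving the number you filter on.

Fit each motion-corrected image at effective zero tilt, allowing for pretilt, and record both score and resolution. Align by patch tracking, reconstruct and measure thickness in IMOD. Plot resolution against thickness at similar dose and defocus. Expect a scattered trend, and read off the thickness range in which series most often pass 10 Å.

Drop the 5° scheme. At fixed total dose it aligns less well than 1–3° and gives poorer template matching even for ribosomes.

For the main run, prioritise areas already within your passing thickness range, and try a few thinner lamellae alongside the usual batch. Acquire dose-symmetrically in 3° steps over ±60° from the pretilt, at about 3.2 e⁻/Å² per image.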